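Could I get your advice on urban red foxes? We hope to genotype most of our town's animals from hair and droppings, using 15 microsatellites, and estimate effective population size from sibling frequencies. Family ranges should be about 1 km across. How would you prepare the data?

Remove first-degree relatives only when sampled within about one home range of each other. This curbs family oversampling, but wider is not safer: in densely sampled wolves, using 25 km instead of 10 lowers the estimate by roughly 40%. Assume distance could matter in foxes too.

Compare removal at 1 and 2.5 km, then randomly thin the first dataset to the second's size several times and re-estimate. If thinning reproduces a drop at the wider distance, retain more foxes or add markers. Otherwise, report the 1 km estimate.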